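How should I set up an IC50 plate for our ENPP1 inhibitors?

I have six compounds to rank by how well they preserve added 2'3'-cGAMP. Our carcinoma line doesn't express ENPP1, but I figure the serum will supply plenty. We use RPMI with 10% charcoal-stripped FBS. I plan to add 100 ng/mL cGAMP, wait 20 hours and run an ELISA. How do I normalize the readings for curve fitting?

Your FBS is charcoal-stripped, so that plate may contain almost no activity to inhibit. Stripping leaves most serum protein behind, yet the product can lack ordinary FBS's ability to hydrolyze cGAMP. With ENPP1-negative cells, I would expect even vehicle wells to keep most of the dose, giving flat curves however potent your compounds are.

Keep the medium, but switch to cells expressing active ENPP1. Wash off any ordinary growth medium, add compounds 30 minutes before cGAMP, and sample at zero and 20 hours. Include vehicle and cell-free wells. Dilute cell-free and fully inhibited samples like time zero, and run the others at lower dilutions too.

For each well, take R = final/initial concentration, then loss L = 1 − R/R(cell-free). Fit percent protection, 100 × [1 − L(compound)/L(vehicle)], against log concentration. This yields an apparent IC50 under your conditions, provided vehicle wells show clear loss.

The missing activity has been reported for just one commercial serum, so first confirm that your bottle leaves cGAMP intact overnight without cells.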